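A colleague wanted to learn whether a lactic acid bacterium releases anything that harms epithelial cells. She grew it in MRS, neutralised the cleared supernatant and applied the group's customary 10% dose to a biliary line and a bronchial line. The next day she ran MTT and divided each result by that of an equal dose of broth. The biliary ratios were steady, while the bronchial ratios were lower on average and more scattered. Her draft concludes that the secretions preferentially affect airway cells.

Ratios like these come from two sets of wells that both contain broth, and they are informative only while the broth wells remain healthy. Lines differ greatly in that respect. Around 3% MRS can halve the MTT signal of bronchial BEAS-2B cells within 24 hours, about a tenth of the amount needed for biliary H69 cells. Her bronchial ratios may therefore be quotients of two readings close to background, however carefully the control was matched.

She should first express the broth wells as 100 × (broth − blank)/(untreated − blank). A value of 70 or less means that the control itself is cytotoxic.

Next, she should titrate pH-matched, uninoculated broth and supernatant on both lines, halving from 4% to 0.0625% under her usual conditions. Few lines have been characterised, so she cannot simply look up a safe dose. Ratios should be compared only where broth leaves both lines about 90% viable or better, which may require less than 1%.

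Her conclusion stands only if the difference persists there. If supernatant and broth curves overlap, no bacterial toxicity has been demonstrated.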